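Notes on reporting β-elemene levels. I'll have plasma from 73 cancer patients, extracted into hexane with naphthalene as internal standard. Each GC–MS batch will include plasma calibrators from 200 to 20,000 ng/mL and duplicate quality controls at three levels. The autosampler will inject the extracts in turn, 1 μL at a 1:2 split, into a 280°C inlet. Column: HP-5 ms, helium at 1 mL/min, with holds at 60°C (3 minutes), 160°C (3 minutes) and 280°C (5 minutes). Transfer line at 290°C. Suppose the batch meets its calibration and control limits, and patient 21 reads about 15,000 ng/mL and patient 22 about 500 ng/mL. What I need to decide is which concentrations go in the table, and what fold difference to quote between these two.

Enter about 15,000 ng/mL for patient 21 and 500 ng/mL for patient 22, and quote an approximately 30-fold difference. Both readings lie within the calibrated range of an accepted batch, and the lower is 2.5 times the bottom calibrator. The plasma calibrators already account for extraction and the split.

Since patient 22 follows a much higher sample, could carryover have inflated the reading? Contributing even a tenth of it, 50 ng/mL, would require about 0.3% of the previous injection to reappear. β-Elemene is a volatile, nonpolar hydrocarbon that rinses readily from a syringe and vaporises well in a 280°C split inlet. The five-minute hold at 280°C clears it from the column, and the hot transfer line prevents condensation. With ordinary syringe washes, carryover should be roughly 0.1% or less. That would add at most about 15 ng/mL, or 3% of the lower reading, moving the ratio only from 30 to 31. This is within normal assay imprecision, so both values go into the table as measured.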